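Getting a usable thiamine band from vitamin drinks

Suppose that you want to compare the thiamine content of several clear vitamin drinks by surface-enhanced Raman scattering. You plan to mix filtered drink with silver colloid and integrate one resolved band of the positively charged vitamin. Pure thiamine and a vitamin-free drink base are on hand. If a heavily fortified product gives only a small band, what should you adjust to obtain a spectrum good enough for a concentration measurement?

The usual response is to add more sample or replace the colloid, but this assumes that more analyte always gives more signal. It sometimes gives less. Berberine in water on hydroxylamine-reduced silver, with no aggregating agent, peaks near 1 µM and drops to a low plateau at 10–100 µM. Such a peak is not established for thiamine or for drinks, so treat excess analyte as a possibility to test.

Start by diluting the weak sample in closely spaced steps. Use the vitamin-free base so that the other ingredients stay comparable. Do not rely on one large dilution, which could land on the far side of a peak and give the same lower reading that you would normally expect.

Add each dilution to fresh colloid in the same proportion. Use one batch, keep the interval before measurement equal, and compare the area of the same band throughout. Then follow the direction of the change.

If the signal falls steadily from the first step, the sample is in a range where more thiamine gives more signal. Calibrate in that range with standards made in the drink base, and correct for dilution.

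If the signal rises or stays flat, do not report a low content or discard the silver. Extend the dilutions and map the curve. A flat response alone does not prove that there is too much thiamine, so compare it with a broad concentration scan of pure thiamine in the base, including any salt that your assay uses.

Run that scan before fixing the routine dose in either case. Choose from the Raman band areas themselves. Calculated monolayer coverage can miss a maximum, and an aggregate extinction band is not an established predictor of enhancement.

Compare the drinks only after each has been measured in a calibrated range where dilution steadily lowers its signal.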